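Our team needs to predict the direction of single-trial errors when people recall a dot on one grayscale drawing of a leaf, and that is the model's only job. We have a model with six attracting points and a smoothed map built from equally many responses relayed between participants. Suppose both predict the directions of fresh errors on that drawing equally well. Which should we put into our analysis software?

Keep the six-point model. Preset counts mislead when you need the number or form of attracting regions, because relayed responses gather in graded clusters that points can miss, especially in natural scenes. For that purpose you would report the whole density. You need only error directions on one drawing, and with equal data your fit predicts fresh errors as well as the map does, which is the relevant check. Note that six was imposed and that the check covers this image. Then feed each shown position into the fit and use its predicted direction.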